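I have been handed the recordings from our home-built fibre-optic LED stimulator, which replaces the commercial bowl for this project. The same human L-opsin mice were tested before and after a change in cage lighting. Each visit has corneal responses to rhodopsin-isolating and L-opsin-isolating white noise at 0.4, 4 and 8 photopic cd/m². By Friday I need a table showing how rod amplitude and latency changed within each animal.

Two backgrounds, 4 and 8 cd/m², sit where the rhodopsin impulse response can resemble an upside-down cone response, almost as large as the real one. Changing stimulators won't protect me. My script would label the dip near 40 ms a delayed rod trough.

I'll therefore settle polarity first, using signed correlations against the 0.4 cd/m² rod trace and the negated L-opsin trace at matching luminance. Only rod-shaped responses will enter my table. Inverted ones get their own figure, unflipped. Other labs report mixed results, so I must check each background at both visits.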